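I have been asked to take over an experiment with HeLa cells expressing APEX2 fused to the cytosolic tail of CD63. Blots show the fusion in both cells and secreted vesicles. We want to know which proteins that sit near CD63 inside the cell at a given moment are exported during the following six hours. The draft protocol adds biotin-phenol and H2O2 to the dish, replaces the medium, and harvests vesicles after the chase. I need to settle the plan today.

I should label the cells on the dish, as drafted, because that pulse defines the proteins we are following. Dish labelling can fail when the targets are vesicles already dispersed in conditioned medium, and those should be concentrated and pelleted before the reaction. Our targets, however, are still inside cells during the pulse and will carry their covalent biotin out with them. Labelling the harvested pellet would erase the timing information. I will give 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute, quench, wash and start the chase.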